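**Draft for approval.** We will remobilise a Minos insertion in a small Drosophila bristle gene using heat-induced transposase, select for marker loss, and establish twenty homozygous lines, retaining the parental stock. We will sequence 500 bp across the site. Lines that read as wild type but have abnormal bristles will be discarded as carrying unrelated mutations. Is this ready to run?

**Comments.** The discard rule assumes that mending a break alters DNA only at the break. Repair probably can leave errors farther out, so a narrow read may clear a damaged locus.

P-element excision lines without a remnant can harbour indels of a few bases 1–2 kb away. That evidence is sparse and makes Minos merely suspect, but it too leaves a break for the host to close. Your rule could therefore throw away real bristle alleles. Check the whole gene before blaming anything else:

1. Keep these lines, labelled "flanks unsequenced".
2. Tile the transcript, promoter and at least 2 kb each side with overlapping amplicons.
3. Sequence every product from the lines, parental stock and background strain.
4. Verify line-specific changes by a second PCR.
5. Cross to a spanning deficiency. Complementation supports a mutation elsewhere, while failure with unchanged sequence calls for a wider window.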